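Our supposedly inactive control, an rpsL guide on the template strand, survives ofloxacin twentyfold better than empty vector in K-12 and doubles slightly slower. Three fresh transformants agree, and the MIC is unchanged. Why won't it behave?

Your guide is probably partly active. Template-strand targeting usually weakens CRISPRi without abolishing it, and rpsL encodes an essential ribosomal protein, so even a small drop matters. Mild knockdown could slow growth and increase ofloxacin tolerance without changing the MIC, probably through slower metabolism or more persisters.

1. Measure rpsL RNA by RT-qPCR against empty vector, with enough replicates to detect a modest drop.
2. Repeat the kill curve alongside two nontargeting guides, matching density and growth phase, which strongly affect survival. If those also protect, suspect guide expression burden.
3. If only this guide protects, supply rpsL recoded to escape it. Restored killing implicates knockdown. Otherwise, check the downstream translation genes rpsG and fusA for knockdown, and look for off-target seed matches beside a PAM.

Whatever the mechanism, replace this control with a nontargeting guide that matches empty vector for growth and killing. If knockdown is confirmed, keep the rpsL guide as a partial loss-of-function allele.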